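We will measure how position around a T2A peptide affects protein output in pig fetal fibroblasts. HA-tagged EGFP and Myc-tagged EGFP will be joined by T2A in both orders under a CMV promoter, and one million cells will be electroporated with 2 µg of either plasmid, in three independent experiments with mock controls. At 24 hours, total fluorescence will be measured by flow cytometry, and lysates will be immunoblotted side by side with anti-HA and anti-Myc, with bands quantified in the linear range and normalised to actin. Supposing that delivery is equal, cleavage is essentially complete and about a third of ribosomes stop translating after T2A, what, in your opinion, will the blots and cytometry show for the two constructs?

I start by counting products. For every three ribosomes that make the upstream EGFP, two go on to make the downstream copy, so either plasmid yields five fluorescent proteins. If I ended up with the wrong ratio despite clean mocks, even actin and linear bands, the cause would have to be something that changes signal per translated copy.

My first suspect would be the tags, since HA and Myc could affect EGFP accumulation differently, and their antibodies certainly differ in sensitivity. That would mislead me if I compared an HA band directly with a Myc band. However, the reciprocal design lets me compare HA with HA and Myc with Myc, so any constant tag effect cancels. A tag next to the start codon could still alter initiation for the whole message, but it would take a 1.5-fold difference to erase the position effect on one blot. That seems unlikely with a matched Kozak context, and it would reveal itself as unequal fluorescence and an exaggerated ratio on the other blot.

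What the swap cannot expose is the mark left by T2A itself. The upstream copy always carries a short tail and the downstream copy starts with proline, so a stability difference would follow position. To cancel the effect, the tail would have to cost about a third of the upstream protein within 24 hours. EGFP is long-lived and tolerates such additions well, so I expect little distortion.

I therefore expect mirror-image blots. Anti-HA will be about 1.5 times stronger with HA-EGFP first, and anti-Myc about 1.5 times stronger with Myc-EGFP first, putting each downstream copy at roughly 67% of its upstream level. Bands should run at roughly 28–31 kDa, with the upstream form about 2 kDa larger and essentially no fusion near 60 kDa. Cytometry will show about equal total fluorescence for both constructs, well above mock.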